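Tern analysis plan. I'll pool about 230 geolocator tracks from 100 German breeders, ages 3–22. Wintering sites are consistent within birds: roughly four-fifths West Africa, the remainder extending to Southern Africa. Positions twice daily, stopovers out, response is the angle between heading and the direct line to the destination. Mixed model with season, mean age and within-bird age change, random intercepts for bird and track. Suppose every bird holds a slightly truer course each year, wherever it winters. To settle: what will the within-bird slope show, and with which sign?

The response is an absolute angular deviation, so a truer course gives a smaller value. Within-bird age change is age at each track minus that bird's mean tracked age. Its slope therefore compares each bird with itself in other years, and the information comes from birds tracked repeatedly.

Destination could affect the score, because birds going on to Southern Africa may follow the coast and depart from the direct line however well they navigate. To create a false within-bird trend, though, birds would have to switch destinations systematically as they aged. Wintering sites are consistent within birds, so any coastal penalty is a fixed offset, taken up by the bird intercept. If the southern fifth happened to be older or younger than the rest, that could shift the mean-age coefficient, but it would leave the within-bird slope alone. Both wintering groups are also assumed to improve, so pooling them does not set opposing trends against each other.

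Geolocator noise and the size of the yearly gain will determine how tight the interval is, and a very slight gain might not be distinguishable from zero. The expected direction is unaffected.

The within-bird slope should be negative. It will estimate the average reduction in deviation, in degrees per additional year of age, and so reflect individual birds holding a truer course as they get older.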